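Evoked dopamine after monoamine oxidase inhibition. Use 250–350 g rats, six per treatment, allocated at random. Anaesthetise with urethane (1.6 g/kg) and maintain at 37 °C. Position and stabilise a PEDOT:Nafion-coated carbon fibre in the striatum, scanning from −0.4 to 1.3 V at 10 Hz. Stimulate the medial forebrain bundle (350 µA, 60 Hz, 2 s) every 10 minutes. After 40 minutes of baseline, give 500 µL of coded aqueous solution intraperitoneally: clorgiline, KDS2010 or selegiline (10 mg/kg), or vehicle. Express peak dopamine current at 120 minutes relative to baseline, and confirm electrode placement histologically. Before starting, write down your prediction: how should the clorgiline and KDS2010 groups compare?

The comparison turns on which isoform handles dopamine in rat striatum. Dopamine terminals contain mainly MAO-A, so inhibiting it spares recaptured dopamine for repackaging into vesicles. MAO-B is largely astrocytic and contributes little to dopamine breakdown in the intact rat.

One concern is that the injection or two hours of recording could shift the signal. However, 500 µL is under about 2 mL/kg, a trivial intraperitoneal load. Ten minutes allows good recovery between trains, and the coating limits fouling. Any remaining drift should affect all groups similarly and show up in the vehicle animals, whereas it would have to differ substantially by treatment to change the ranking. Clorgiline at 10 mg/kg may also inhibit some MAO-B, but the KDS2010 group shows whether blocking that enzyme alone does anything.

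I would predict that clorgiline raises peak evoked current at 120 minutes clearly above baseline and above the KDS2010 group, which should stay near baseline and resemble vehicle. A modest rise with selegiline would not contradict this, since at that dose it can partly inhibit MAO-A and also yields amphetamine metabolites.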